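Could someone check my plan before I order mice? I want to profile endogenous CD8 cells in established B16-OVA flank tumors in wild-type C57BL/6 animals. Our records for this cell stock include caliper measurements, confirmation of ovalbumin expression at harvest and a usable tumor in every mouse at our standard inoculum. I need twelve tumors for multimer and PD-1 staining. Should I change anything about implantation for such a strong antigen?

**Best answer:** Keep your usual procedure. Strong antigens cause trouble when the early CD8 response rejects grafts and shrinks the cohort. In that case, one 200 µg intraperitoneal dose of depleting anti-CD8 at inoculation can secure take, with abundant CD8 cells bearing exhaustion markers by about three weeks. That intervention might compromise later immunotherapy, so treatment studies then need undepleted treated controls and CD103 staining. Your stock already gives a usable tumor in every mouse, so you have no losses to prevent. Implant your standard inoculum without depletion and stain as planned.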